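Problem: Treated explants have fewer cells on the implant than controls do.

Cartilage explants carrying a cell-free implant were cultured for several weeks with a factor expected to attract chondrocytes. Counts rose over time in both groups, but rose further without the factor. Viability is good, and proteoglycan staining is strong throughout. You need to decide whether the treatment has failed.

Ranking groups by implant counts assumes that their cartilage gives up cells equally readily. However, cells appear to escape mainly where the articular surface erodes, so preserving the matrix can reduce colonization. Strong staining does not exclude such erosion.

1. Score vertical sections blind, with freshly fixed explants as a reference.
2. Grade the full articular surface: 0, smooth; 1, outermost film (lamina splendens) gone; 2, moderate superficial erosion; 3, surface entirely gone.
3. Count implant cells in those same sections, listing interior cells and outgrowth on cartilage separately.
4. Plot both measures by group and time, entering each explant once.
5. Report the unadjusted difference and the difference at comparable erosion and time. If grades hardly overlap, state that attraction cannot be distinguished from release.

Smoother treated surfaces with fewer cells suggest protection, so do not reject the factor on counts alone. A deficit persisting at equal erosion needs another explanation.

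Evidence across laboratories is mixed, and erosion matching is unvalidated. Verify the pattern in several animals, checking delamination by scanning electron microscopy.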